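At the bottom membrane of a blood vessel cell, the regulator DLC1 can block activation of the signalling protein Rho. Grind up the whole cell, however, and DLC1 looks idle, because active Rho from elsewhere swamps the local change.

Brain recordings have a related problem. A neuron driven by alternating current may fire at two opposite points in each cycle. A score that averages those timings cancels one peak against the other, and a tightly driven cell looks indifferent. In both cases, a strong response is lost when unlike parts are combined.

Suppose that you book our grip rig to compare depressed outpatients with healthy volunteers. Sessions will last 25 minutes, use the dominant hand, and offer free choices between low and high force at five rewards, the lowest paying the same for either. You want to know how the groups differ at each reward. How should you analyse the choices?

Your parts are individual participants. Some may choose high force on every trial, and like the unaffected Rho, they contribute a signal that doesn't move. They can be about three times as common in patients. As with the two firing peaks, opposing contributions can then cancel: their extra hard choices offset the other patients' shortfall at high reward. At low reward, patients look unusually willing.

Labs differ on this, so we ask you to check. Before fitting anything, plot each person's choices by reward, flagging always-hard and always-easy responders separately. Compare their frequencies between groups with Fisher's exact test. Don't rely on a mixed model to absorb them. Fit it with and without the flagged people, prespecify the primary version, and report both sets of group contrasts with confidence intervals.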